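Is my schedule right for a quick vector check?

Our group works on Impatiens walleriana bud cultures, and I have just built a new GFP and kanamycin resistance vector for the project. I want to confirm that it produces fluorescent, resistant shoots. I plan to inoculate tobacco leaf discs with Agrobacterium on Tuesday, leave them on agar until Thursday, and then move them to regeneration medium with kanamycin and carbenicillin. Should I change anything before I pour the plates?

Your schedule is fine. A two-day co-culture becomes a problem when the explants are Impatiens walleriana bud clusters, which need six or seven days, on nearly dry filter paper to hold back the bacteria. You are testing the vector in tobacco leaf discs, which transform readily in two or three days, and extra time would mainly encourage overgrowth. Transfer on Thursday as planned. Include uninoculated discs to check the selection and background fluorescence, then look for GFP in the shoots that form along the cut edges.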